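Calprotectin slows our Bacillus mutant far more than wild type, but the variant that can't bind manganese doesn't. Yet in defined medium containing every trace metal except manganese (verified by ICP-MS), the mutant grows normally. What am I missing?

My best bet is that the iron in your dropout medium is masking the defect. Some enzymes can use either metal, which may let a mutant cope with low manganese until iron is scarce too. Calprotectin's six-histidine manganese site also binds Fe(II), zinc and nickel, so the variant loses more than manganese binding. Your dropout medium removes only manganese, so the two experiments aren't equivalent.

These are the possibilities, in the order I'd consider them:

1. Another metal is covering for manganese, or is itself limiting. Iron is the first suspect, followed by zinc, since the variant retains the other zinc site but has half the capacity. Preculture and test in Chelex-treated medium lacking iron, zinc and manganese, then add them back at 1 µM singly, in pairs and all together. If wild type barely grows, supply the least iron that permits measurable growth.

2. The dropout cells aren't actually starved. ICP-MS of the medium says nothing about reserves in the inoculum, and traces near the detection limit can support growth that calprotectin would prevent. Start from washed vegetative cells, since spores are rich in manganese, and passage twice without it from about OD 0.005.

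3. Manganese demand differs between the assays. Carbon source, aeration and oxidative stress all affect it, and Bacillus phosphoglycerate mutase needs manganese, which makes sugar use particularly relevant. Compare both treatments in the same base medium, keeping about 2 mM calcium and any reductant matched, as both influence which metals calprotectin withholds.

The quickest discriminator is the dropout panel, run alongside calprotectin cultures given manganese, fresh Fe(II) or zinc individually. Include wild type, the variant and a buffer control. Titrate the add-backs from well below the protein concentration to slightly above it, and be cautious about rescue at the top, because any metal that fills the shared site can spare the others.

A defect that only iron rescues points to iron, one that either iron or manganese rescues fits masking, and one that emerges on passage points to stored manganese. If it remains ambiguous, measure metals in washed cells after treatment with calprotectin or the variant, which shows directly what the mutant is losing. A stronger defect in a background lacking the manganese importers, compared with that parent, would also tie it to manganese.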